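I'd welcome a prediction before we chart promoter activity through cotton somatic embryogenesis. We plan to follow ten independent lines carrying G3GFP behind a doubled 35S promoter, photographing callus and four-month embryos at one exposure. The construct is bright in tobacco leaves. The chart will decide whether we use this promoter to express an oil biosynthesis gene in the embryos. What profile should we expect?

Your chart will treat the brightness of one protein as a measure of transcription in two very different tissues. This assumes that the protein reports equally well in both. If its performance changes during development, the change gets credited to whatever drives it.

Here I expect strong callus and pale embryos, which would tempt you to reject a usable promoter. Low 35S activity in early zygotic embryos would make that reading seem plausible, although it doesn't predict what somatic embryos do.

My forecast rests on an observation about G3GFP, whose cause is unknown. It fades during cotton embryogenesis, while sfGFP and Clover, similarly bright in callus, stay strong at four months with the same vector and doubled 35S. The evidence is qualitative and from one cultivar, so I can't give you a fold change.

Build your chart with sfGFP or Clover. If you keep G3GFP, regenerate it alongside one of them in an otherwise identical construct. Image several lines of each at matched stages, hold the settings constant, and subtract empty-vector background. A falling ratio of G3GFP to reference across lines implicates the variant. Investigate the promoter or tissue if both fade.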